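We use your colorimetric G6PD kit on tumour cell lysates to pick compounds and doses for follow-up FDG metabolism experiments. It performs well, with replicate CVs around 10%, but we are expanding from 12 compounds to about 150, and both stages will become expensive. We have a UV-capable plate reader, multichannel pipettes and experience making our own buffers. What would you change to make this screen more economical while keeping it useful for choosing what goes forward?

I'd replace the kit for primary screening with a homemade kinetic assay of NADPH at 340 nm, keeping the kit for confirming hits. Bulk reagents cost far less per well.

Start with 200 µL containing 50 mM Tris at pH 7.8, 5 mM magnesium chloride, 0.1 mM NADP and 0.2 mM glucose-6-phosphate in plates that transmit at 340 nm. Preincubate lysate with compound for 15 minutes, start with substrate and read for 10 to 15 minutes, adjusting lysate for linear rates. Use aliquots of one frozen lysate batch, and validate against the kit with your original 12 compounds.

Screen at 10 µM in duplicate, about four 96-well plates, with DMSO matched at 1% or less and vehicle, no-substrate and reference inhibitor controls on each. Run eight-point curves on the best 15 to 20. Check these for absorbance interference and counterscreen with 6-phosphogluconate as substrate, because 6PGD in lysates also generates NADPH. For strongly absorbing compounds, the kit may be better.

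Inhibition with glucose-6-phosphate may not predict even the direction of the FDG response: DHEA and G6PDi-1 can raise cellular uptake and oxidised FDG products. This varies between drugs and models, so check it against any FDG results for your original 12. Retest finalists against vehicle with unlabelled FDG-6-phosphate in small volumes (30 mM, with 0.6 mM NADP), expecting little or no baseline activity.

The larger saving is probably sending fewer compounds into FDG work. Lysate potency predicts cellular dose poorly, so first test hits for viability and NADPH/NADP ratio in intact cells. Take roughly five forward at two nontoxic doses, sharing controls and tracer deliveries, and include one inactive compound to check that the screen is predictive. Keep hits that raise FDG products, and knock down G6PD and H6PD separately before attributing an effect to either.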